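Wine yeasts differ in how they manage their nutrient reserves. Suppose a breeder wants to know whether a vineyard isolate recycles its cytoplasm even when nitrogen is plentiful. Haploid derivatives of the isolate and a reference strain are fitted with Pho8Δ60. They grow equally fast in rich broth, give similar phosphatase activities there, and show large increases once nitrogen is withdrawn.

Before classifying the isolate, repeat the comparison with division arrested. Each doubling halves the concentration of previously activated reporter, so modest, continuous autophagy can remain buried in background. This happens even when strains grow at identical rates. Starved cells retain their signal and therefore reveal little about sensitivity during growth.

Grow at least three cultures of each strain in log phase overnight, including synthetic medium if possible. Adjust to OD600 0.3 and sample. Add one volume of fresh 2 M hydroxyurea to nine volumes of culture, keeping an untreated portion in log phase. Assay protein-normalized activity after four and eight hours. Constitutive autophagy appears as a progressive rise in the isolate while the reference holds steady. If neither rises, the case against induction becomes stronger.

Support for this procedure is narrow and may not extend to wine strains. Verify that growth slows, that the drug leaves reference activity unchanged, and that Sch9 remains phosphorylated, indicating active TORC1. Because arrested cells can still enlarge, the readings are not absolute fluxes.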